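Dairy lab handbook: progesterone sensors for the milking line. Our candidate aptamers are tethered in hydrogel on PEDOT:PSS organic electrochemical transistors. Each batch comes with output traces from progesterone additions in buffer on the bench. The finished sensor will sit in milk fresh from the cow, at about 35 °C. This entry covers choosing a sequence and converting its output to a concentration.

1. Retest every candidate at 18, 21, 25, 30, 35 and 37 °C, including progesterone-depleted milk at 35 °C. Progesterone is neutral, so the signal comes from DNA changing shape: compaction lowers output and extension raises it. Warming alters the unbound fold and can erase or reverse the bench response while binding continues. Rezeroing cannot correct this.
2. At each temperature, let the baseline settle and add rising doses, about 15 minutes apart. Run triplicates and a nonbinding strand to expose drift. Compare amplitudes within one device, since devices differ.
3. Fit the signed output change S against concentration c as S = Smax·c/(K + c). Allow a negative plateau Smax, because either direction is usable. K is the apparent dissociation constant.
4. Choose a sequence with a reproducible dose response at and around 35 °C, so that slight cooling cannot silence it.
5. Below saturation, report c = K·S/(Smax − S), using only the warm-milk fit. Evidence for reversal is limited to cortisol aptamers in saline buffer, so the direction in milk must be measured.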